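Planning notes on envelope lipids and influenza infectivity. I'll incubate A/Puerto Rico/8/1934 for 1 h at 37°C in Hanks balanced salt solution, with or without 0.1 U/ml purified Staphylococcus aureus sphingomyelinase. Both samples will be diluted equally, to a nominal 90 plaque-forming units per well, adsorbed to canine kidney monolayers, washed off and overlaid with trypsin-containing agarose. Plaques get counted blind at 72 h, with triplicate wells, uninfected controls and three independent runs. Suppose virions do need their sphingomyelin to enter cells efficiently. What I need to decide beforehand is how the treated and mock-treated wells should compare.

Each plaque records one successful founding infection. The envelope's outer sphingomyelin is accessible to the enzyme, and standard Hanks solution supplies the magnesium it needs. Progeny acquire fresh envelopes from the cells, so an entry defect should affect only the first round.

Loss of haemagglutinin could mimic a lipid requirement, but a substantial share would have to disappear from particles carrying hundreds of spikes. Haemagglutinin is anchored by a transmembrane segment, and purified sphingomyelinase converts sphingomyelin to ceramide without cleaving protein or dissolving the bilayer. Loss on that scale is unlikely.

Carried-over enzyme could instead act on the monolayer. However, reaching 90 plaque-forming units from a typical stock takes roughly a thousandfold dilution or more, leaving about 0.0001 U/ml at most, which is then washed off. Its effect should be negligible.

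On the stated assumption, treated wells should show fewer plaques than mock-treated wells, with similar plaque sizes. Mock wells should give about 90, or somewhat fewer after the hour at 37°C, and treated counts should fall in proportion to entry efficiency. Halved entry, for example, would give about 45 against 90.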